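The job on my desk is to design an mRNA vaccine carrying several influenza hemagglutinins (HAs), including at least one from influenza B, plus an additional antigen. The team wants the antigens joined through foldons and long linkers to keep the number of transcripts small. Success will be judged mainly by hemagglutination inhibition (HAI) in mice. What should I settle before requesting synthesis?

I need to settle the order, tempting as it is to treat these as interchangeable parts. An antigen upstream of B HA can cut B HAI titers, and sometimes those of the neighboring HA, even with foldons and long linkers between them. The reason isn't established, and my strain and partner may behave differently, but leading with B is nearly free.

I'll draw the signal peptide, then B HA, then the other HAs, with the extra antigen last. If that antigen might need a free N-terminus itself, I'll test both orders or move it to a second mRNA.

If the team wants two B HAs, each should head its own chain, since one can do poorly behind the other. Yamagata–H1 plus Victoria–H3, at 6 µg each, avoids the weak Victoria response.

Good secretion won't be enough for approval. I'll dose mice on days 0 and 21, compare day 35 HAI for every strain with an HA-only control, and assay the added antigen's response. The synthesis request will specify B first.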